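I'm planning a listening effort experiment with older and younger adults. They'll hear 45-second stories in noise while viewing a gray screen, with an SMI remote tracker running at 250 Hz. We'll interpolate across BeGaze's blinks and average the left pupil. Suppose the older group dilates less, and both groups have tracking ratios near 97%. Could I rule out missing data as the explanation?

Your argument rests on two equal scores meaning two equally complete records. That fails whenever a score leaves some absences off the books, because the groups can differ by any amount within the uncounted category.

For SMI, the uncounted category is blinking, and the detector apparently never decides that a gap is too long to be a blink. If drooping lids or glasses make it lose older eyes for long stretches, those stretches may leave the ratio untouched. Your interpolation would then draw lines across any dilation within them, and you might credit age with a difference produced by filling gaps. I can't say that this will happen, but 97% is compatible with a third of one eye's trace being gone.

You can't rule it out until you have measured the left eye's coverage yourself. Before interpolation, count samples that have a positive diameter and aren't labeled as blinks, out of 11,250 per story. Find each story's longest blink as well. Real ones last a few hundred milliseconds, so rejecting trials with one over 5,000 ms is generous. Compare coverage and exclusions between the age groups, and see whether the dilation difference survives in well-covered trials.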